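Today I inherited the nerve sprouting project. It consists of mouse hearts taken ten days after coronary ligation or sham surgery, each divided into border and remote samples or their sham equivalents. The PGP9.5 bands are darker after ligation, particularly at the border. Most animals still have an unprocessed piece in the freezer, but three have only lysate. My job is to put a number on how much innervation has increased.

I should quantify fibers in the frozen pieces and withhold any claim of sprouting until then. Cardiomyocytes produce the bulk of ventricular PGP9.5 (UCHL1), so these blots would not measure nerves even in the shams. Myocytes also account for the increase after infarction, which is strongest at the border. My bands could be darkening while axons disappear, and remote tissue is no safe reference because its expression rises too.

First I'll cryosection and post-fix one piece to see whether fibers survived freezing. If they did, I'll stain anatomically matched sections for PGP9.5, troponin T and tyrosine hydroxylase. The crucial step is masking out myocytes and accepting only fiber-shaped profiles, because whole-field brightness would repeat the blot's mistake. I'll inspect the masks in both groups, especially around bright border myocytes.

My number will be fiber area over myocardial area, averaged per heart for each region and divided by the sham mean. Myocyte size and the tyrosine hydroxylase result will accompany it.

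For the three lysate-only animals, I'll blot tyrosine hydroxylase against total protein and call it sympathetic marker abundance, since expression per fiber can change.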